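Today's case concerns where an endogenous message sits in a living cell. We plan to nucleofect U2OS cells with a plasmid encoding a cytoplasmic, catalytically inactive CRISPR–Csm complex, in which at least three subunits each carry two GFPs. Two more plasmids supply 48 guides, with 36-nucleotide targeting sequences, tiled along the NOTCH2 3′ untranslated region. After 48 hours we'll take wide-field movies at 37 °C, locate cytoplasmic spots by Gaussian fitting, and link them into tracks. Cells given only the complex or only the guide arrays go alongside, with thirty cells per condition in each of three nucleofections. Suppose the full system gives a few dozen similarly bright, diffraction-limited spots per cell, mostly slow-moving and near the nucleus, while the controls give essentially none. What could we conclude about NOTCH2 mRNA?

I first wonder whether these spots could be clumps of tagged protein. Aggregation would have to produce dozens of spots only when guides are present, since the complex alone gives essentially none. Guides do promote complex assembly, so that control is imperfect, but aggregates would usually vary in size and brightness. Uniform, diffraction-limited spots make them an unlikely main source.

Could the complexes be binding other RNAs? One complex carries only around six or more GFPs, and seeing a spot over the free background should require many together. The 48 guides can achieve that on the NOTCH2 untranslated region, whereas scattered off-target matches would mostly add haze. Another transcript would need many matching sites, which is unlikely unless the guides cover repeats.

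I also ask whether the label causes the slow movement. Dozens of complexes add substantial mass and could slow free diffusion, but that would not readily explain perinuclear confinement. NOTCH2 encodes a transmembrane protein, so its message should be tethered to the endoplasmic reticulum during translation, which fits the pattern well.

I would conclude that the spots are very likely individual endogenous NOTCH2 mRNAs, mostly perinuclear and slow-moving, consistent with translation at the endoplasmic reticulum. The count represents detectable molecules and may miss fast or out-of-focus ones. Single-molecule FISH against the coding region would confirm identity and labelling efficiency, while increased mobility after puromycin would support translation-dependent anchoring.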